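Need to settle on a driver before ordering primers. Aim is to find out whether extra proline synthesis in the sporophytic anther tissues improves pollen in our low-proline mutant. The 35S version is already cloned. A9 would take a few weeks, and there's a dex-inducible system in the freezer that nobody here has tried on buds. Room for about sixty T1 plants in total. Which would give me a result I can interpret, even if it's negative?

I'd order the A9 primers. 35S is weak in the tapetum, so a negative would tell you little, and a rescue could reflect proline imported from elsewhere. Untested dex adds uncertainty about delivery and timing, and is only worth developing if you later need to know when proline matters.

Put about 35 T1 places toward A9, 15 toward 35S and 10 toward empty vector, all in the mutant, and squeeze in a few wild types. Transform heterozygotes if fertility is poor, bearing in mind that you'll need to genotype seedlings before potting. If the enzyme is P5CS, consider a feedback-insensitive version so that proline doesn't limit its own synthesis.

In Arabidopsis, 35S:P5CS can go silent around flowering, so check inflorescence proline even if rosettes express strongly. If it drops, keep the lines and try watering with 100 mM NaCl twice weekly from flowering onset. Recovery isn't guaranteed and salt induces native P5CS1, so grow all genotypes with and without salt. Proline in salted transgenics should exceed salted empty-vector plants and approach unstressed wild type, and salted wild-type pollen should stay normal.

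Score each T1 by Alexander staining and pollen germination, then confirm in three independent expressing lines. Measure transgene transcript in young buds, since A9 is active from around meiosis until the tapetum degenerates, and proline in staged anthers. Hemizygous T1 plants offer a useful check: sporophytic rescue should help pollen whether or not it carries the transgene, so a single insertion should transmit at about 50% when crossed onto wild type.

A negative with A9 is interpretable if anther proline rises and pollen stays defective. It would show that extra tapetal synthesis in that window is insufficient, leaving the other wall layers and later stages untested.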